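Whenever two things work best under different conditions, choosing one condition can choose your answer. The brain's grid cells, which track position, produce activity with a doughnut-shaped geometry. Analyse the most active moments, and recordings show it better than simple simulations, probably because those moments catch reliable oscillation peaks. Sample randomly, and the simulations win. Repeating either analysis leaves its bias intact.

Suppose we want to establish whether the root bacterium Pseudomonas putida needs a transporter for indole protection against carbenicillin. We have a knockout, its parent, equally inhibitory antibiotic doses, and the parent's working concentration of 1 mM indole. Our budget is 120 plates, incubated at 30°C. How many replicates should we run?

Before counting replicates, notice that all would repeat one condition chosen for one contestant, and so repeat any handicap. The indole dose is our sampling rule. We could conclude, precisely and wrongly, that the transporter is indispensable.

Mutations can move the protective indole dose either way in P. aeruginosa with ampicillin, so we should check for that here. Use 0, 0.1, 0.25, 0.5 and 1 mM, separately enclosed, with and without antibiotic. That is twenty plates for both strains, and four replicates take eighty. If the knockout's curve is flat, spend the remaining forty on 0.05 mM, 2 mM if tolerated, and complementation, before calling the transporter required.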